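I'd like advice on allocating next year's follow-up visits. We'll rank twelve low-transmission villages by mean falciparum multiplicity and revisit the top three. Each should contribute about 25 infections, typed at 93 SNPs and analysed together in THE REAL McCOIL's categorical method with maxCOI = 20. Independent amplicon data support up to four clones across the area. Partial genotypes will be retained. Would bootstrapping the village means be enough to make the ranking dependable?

Bootstrapping takes the individual estimates as given, so look first at how they are made. Yours come from a model allowed to range far beyond anything locally credible. In that position, a fit can occasionally produce extreme values for poorly informative records, perhaps because shared parameters are misjudged or the search hasn't converged. Small groups, ranked by their means, are very sensitive to such outliers.

For you, one single-clone infection scored as 16 would add 0.6 to a village's mean of 25 samples. That could win it a visit at the expense of a village with real mixed infections.

This is a recognised behaviour of the categorical method in low-transmission simulations, though most samples escape it. A generous maxCOI lets some samples with no heterozygous calls at all receive very high estimates, particularly where many calls are missing or carry the minor allele.

Before ranking, set maxCOI to 4, as your amplicon data suggest, with M0 no higher. Tabulate missing, heterozygous and homozygous minor-allele fractions for every sample. Refit with caps of 8 and 20 and different starting values, and trace any change in the top three to the samples responsible. Homozygous samples that shoot upward are artifacts, whereas samples at four with heterozygosity supporting more clones justify raising the cap. Then bootstrap the estimates from the cap you've settled on.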